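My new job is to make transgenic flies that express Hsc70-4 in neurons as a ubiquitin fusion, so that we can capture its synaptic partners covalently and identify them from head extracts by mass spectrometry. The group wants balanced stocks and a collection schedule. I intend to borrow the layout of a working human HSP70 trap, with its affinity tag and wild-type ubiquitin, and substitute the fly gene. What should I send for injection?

I can't lean on HSP70's success. In U2OS cells its close relative HSC70 captures almost no significant partners with wild-type ubiquitin, but hundreds or more with K48R. Perhaps chains built on lysine 48 send the conjugates to the proteasome. Fly neurons could go either way, so I need both versions, each with a nonconjugating ΔGG control. I'll blot heads for bait and conjugate ladders, then check known partners in small purifications before scheduling large collections. Wild type stays only if its enrichment over ΔGG roughly matches K48R's. I'm sending all four constructs, with K48R first in the queue.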